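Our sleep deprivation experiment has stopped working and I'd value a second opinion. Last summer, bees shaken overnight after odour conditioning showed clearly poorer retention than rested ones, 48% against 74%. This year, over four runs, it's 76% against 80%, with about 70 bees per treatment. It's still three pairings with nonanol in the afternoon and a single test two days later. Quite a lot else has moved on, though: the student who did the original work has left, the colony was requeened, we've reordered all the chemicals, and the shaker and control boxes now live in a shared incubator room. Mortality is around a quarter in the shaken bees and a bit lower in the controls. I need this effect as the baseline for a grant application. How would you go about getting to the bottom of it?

My best bet is that the shaken bees are now getting some sleep. Your controls are as good as ever, which argues against bad chemicals or the shared room disturbing them. In order, I'd suspect:

- The shaking has changed. Speed, mounting or padding may differ since the move, or a timer or colleague may be stopping it. Ask the former student for the exact setup and hours, including lighting and whether bees could rest afterwards, and restore those.
- The memory is now too robust, perhaps through better training or the new queen's offspring. One or two pairings should make it more vulnerable.

First, film both groups for one night under infrared, with a phone logging acceleration on the shaken box. Still, drooping antennae indicate sleep. If shaken bees sleep, use stronger, irregular pulses. If they stay awake, compare one and three pairings, each shaken and rested, scored blind. About 60 survivors per group should detect last year's effect, so start with 80.

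Mortality is similar enough that it's unlikely to hide the effect, but watch it as you increase shaking, and check sucrose responses after testing.

Failing that, try a second colony in the old room. Before the grant relies on last year's result, also check that it held across runs and wasn't driven by bees too exhausted to extend.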